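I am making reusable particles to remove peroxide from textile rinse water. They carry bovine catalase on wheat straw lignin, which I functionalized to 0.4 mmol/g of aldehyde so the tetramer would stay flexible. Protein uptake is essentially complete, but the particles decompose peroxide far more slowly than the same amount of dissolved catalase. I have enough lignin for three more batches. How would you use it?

Raise the aldehyde content to about 1.5 mmol/g in your first batch. Sparse anchors can preserve activity on an inert support, but lignin grabs protein unaided, and its uncovered hydrophobic surface is probably the greater threat.

Make the second batch the same way, then destroy its aldehydes with sodium borohydride and wash it before adding catalase. If it still takes up much of the protein, you have background adsorption.

For the third, coat aldehyde lignin overnight with 10 mg/mL polyethyleneimine at pH 10. Reduce with borohydride, wash, and load catalase for one hour in 10 mM phosphate at pH 8. This binding is ionic, so confirm that activity survives repeated use in your rinse water.

Offer 5 mg protein per gram throughout, and run leftover original carrier alongside the first batch for the same time. Choose by peroxide consumed per minute per gram of washed particles, since uptake counts dead enzyme too.

The benefit is unproven for catalase, and diffusion may also limit such a fast enzyme. If every version remains sluggish, switch supports.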